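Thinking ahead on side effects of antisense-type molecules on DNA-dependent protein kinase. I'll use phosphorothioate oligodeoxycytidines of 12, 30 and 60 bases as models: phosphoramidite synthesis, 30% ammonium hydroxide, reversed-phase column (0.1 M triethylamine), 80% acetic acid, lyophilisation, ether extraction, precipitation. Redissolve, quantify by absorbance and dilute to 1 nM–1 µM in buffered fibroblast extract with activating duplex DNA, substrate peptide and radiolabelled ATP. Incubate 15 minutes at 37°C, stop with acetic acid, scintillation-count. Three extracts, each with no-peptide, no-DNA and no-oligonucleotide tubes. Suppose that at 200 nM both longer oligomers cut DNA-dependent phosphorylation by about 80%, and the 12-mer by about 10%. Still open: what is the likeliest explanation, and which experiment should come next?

Could something left from synthesis be the inhibitor? Ammonia, acetic acid, triethylamine and ether are largely removed by drying and precipitation, and the ether extracts the released trityl group. Even one triethylammonium per backbone charge would give only about 12 µM at 200 nM of the 60-mer, which is negligible in buffered extract. The 12-mer also went through the same steps and barely inhibits, so carry-over is not a credible explanation.

The pattern instead suggests a minimum binding length, somewhere between 12 and 30 bases. Phosphorothioates bind DNA-binding proteins avidly, and longer chains make more contacts. The likeliest explanation is therefore real, length-dependent inhibition, with the oligomers occupying DNA-binding sites on Ku or the catalytic subunit and preventing activation.

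The next experiment is to titrate the 30-mer at several concentrations of activating duplex, holding peptide and ATP constant and keeping the same controls. An unchanged IC50 would point to a separate inhibitory site, whereas competition for the DNA site predicts an IC50 that rises as duplex is added.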